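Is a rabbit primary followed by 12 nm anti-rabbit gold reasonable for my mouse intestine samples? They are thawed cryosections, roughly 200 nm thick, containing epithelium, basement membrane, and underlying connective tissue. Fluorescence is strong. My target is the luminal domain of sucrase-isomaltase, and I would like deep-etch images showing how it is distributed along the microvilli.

Yes, go ahead with those two layers. The time to change them is when the epitope lies within dense matrix, where bulky gold seems to penetrate badly and can give very little label despite good fluorescence. There you would add an unconjugated bridging antibody and use gold against its species. Your sections contain basement membrane, but your epitope projects into the gut lumen, on the opposite side of the cell. A bridge would needlessly lengthen the link to an accessible target. Label as usual, with a no-primary section to assess background.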